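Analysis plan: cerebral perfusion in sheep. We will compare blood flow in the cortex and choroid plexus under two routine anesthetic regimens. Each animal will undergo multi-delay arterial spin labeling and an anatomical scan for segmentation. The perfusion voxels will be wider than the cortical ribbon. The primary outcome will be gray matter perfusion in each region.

Because two-tissue correction assigns signal in cerebrospinal fluid (CSF) spaces to tissue, we will regress each delay's difference signal on gray matter, white matter and CSF fractions in 5 × 5 in-plane kernels. In smoothed 3 T images of healthy human adults, including CSF lowers estimates beside fluid, shifting cortex about 10% and plexus about 30%. The size in sheep may differ, so we will also report two-tissue fits. The CSF coefficient peaks too early to measure blood–CSF exchange. Our primary outcome will come from the three-compartment gray matter coefficient.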